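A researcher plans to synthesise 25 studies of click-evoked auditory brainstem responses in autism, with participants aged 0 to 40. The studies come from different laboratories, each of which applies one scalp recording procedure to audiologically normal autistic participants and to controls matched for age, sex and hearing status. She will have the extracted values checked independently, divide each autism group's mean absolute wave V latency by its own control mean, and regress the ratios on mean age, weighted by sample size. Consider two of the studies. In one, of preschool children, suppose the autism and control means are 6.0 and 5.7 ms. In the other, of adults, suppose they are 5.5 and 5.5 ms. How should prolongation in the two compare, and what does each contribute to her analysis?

Dividing by each study's own control mean gives 6.0/5.7, or about 1.053, for the preschool children, and 5.5/5.5, or 1.000, for the adults. The normal shortening of latency with maturation is shared by the age-matched controls, so it largely drops out.

Absolute wave V latency does include the time taken by the middle ear, cochlea and auditory nerve, so it is worth asking whether peripheral or recording differences could mimic an age trend. Electrode arrangement is the same for both groups within a study, and a shared delay only changes the denominator. Even adding 0.5 ms to both preschool means gives 6.5/6.2, or 1.048, which leaves the contrast almost intact.

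Hearing problems would matter if they affected the autistic children selectively. Conductive loss delays wave V by roughly 0.3 to 0.4 ms per 10 dB at moderate click levels, and by less at high levels. Explaining the whole gap would therefore take an average disadvantage of around 10 dB or more, present in the autistic preschoolers but absent in the adults. That is unlikely in audiologically normal groups matched for hearing status. Wave I or the I–V interval, where reported, could help locate the delay, but she does not need them to measure wave V prolongation.

The preschool study therefore shows a prolongation of 0.3 ms, or about 5.3%, and the adult study shows none. They enter her regression as 1.053 at a young mean age and 1.000 at an adult mean age, each weighted by its sample size. Together they favour a negative slope, with the other 23 studies determining how well that holds. Her analysis can go ahead as planned, and such a slope would mean less prolongation in older samples, without establishing that individual children outgrow it.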